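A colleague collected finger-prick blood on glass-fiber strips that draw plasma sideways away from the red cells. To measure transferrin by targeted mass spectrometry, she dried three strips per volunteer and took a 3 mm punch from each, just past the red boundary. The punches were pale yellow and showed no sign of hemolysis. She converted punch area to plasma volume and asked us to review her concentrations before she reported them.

Resample from intact strips, discarding the first 5 mm beyond the red cells and extracting one full-width piece from 5 to 20 mm, all within the plasma zone. Her punches came from a band that can yield nearly twice as much protein per area as the rest, however clean it looks. Her transferrin values are therefore probably high. Moving the punch outward is not enough, because recovery keeps declining gently.

This window rests on limited evidence, so she should confirm it by comparing unnormalized recovery per area in consecutive 5 mm sections, using triplicate strips from at least two donors. She should also calibrate its volume per area against matched liquid plasma.

If proteins then rise or fall together between replicates, she can multiply each response by (mean total protein across strips / that strip's total protein). The raw values must stay on file, since this correction removes real differences in total protein between volunteers. Before reporting, she should confirm a coefficient of variation below 20% and inspect transferrin's strip-to-liquid ratio in several donors.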